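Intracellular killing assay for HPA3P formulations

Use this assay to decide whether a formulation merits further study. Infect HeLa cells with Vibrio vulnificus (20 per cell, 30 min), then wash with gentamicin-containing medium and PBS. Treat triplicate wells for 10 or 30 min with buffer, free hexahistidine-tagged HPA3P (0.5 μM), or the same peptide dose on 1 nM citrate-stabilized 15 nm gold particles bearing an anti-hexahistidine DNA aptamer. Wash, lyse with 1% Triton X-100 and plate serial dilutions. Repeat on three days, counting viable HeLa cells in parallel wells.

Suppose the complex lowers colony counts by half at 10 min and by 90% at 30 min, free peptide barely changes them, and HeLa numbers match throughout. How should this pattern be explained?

The pattern suggests that the particles carry HPA3P into cells, where it kills bacteria that free peptide cannot reach. Matching HeLa counts exclude host-cell loss.

Could the carrier be doing the killing? It would have to remove 90% of intracellular bacteria within 30 minutes at roughly 20 μg/mL gold. Gold particles of this size are essentially inert, and their negatively charged DNA coat has no membrane-disrupting character, so this is implausible. A carrier-only well can document the point during follow-up.

Interpret the result as improved delivery of active peptide, giving about a one-log reduction in 30 minutes, and advance the formulation for further study.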